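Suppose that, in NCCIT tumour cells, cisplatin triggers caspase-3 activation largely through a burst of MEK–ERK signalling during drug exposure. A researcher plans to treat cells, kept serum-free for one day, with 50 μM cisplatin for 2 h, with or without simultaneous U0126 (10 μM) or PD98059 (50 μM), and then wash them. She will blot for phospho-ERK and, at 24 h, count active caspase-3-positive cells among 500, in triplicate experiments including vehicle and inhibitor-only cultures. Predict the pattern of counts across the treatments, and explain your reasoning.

Let's follow one cell. After a day without serum, its growth factor signalling is fairly quiet. Cisplatin and inhibitor then arrive together, so we should ask whether the ERK burst could get ahead of the block. Both inhibitors cross membranes within minutes, whereas cisplatin must enter, exchange its chlorides for water and react with its targets. MEK should therefore be restrained before much signal develops.

At two hours we wash the cell. The reversible inhibitors leave, but platinum adducts remain, so ERK could recover while the damage is still present. To erase protection, that late signalling would have to replace the early burst as the main trigger. Our premise puts the decisive signal during exposure, which we have covered, so later signalling should contribute only some residual death. Over the following hours, unprotected cells activate caspase-3, and we collect floating cells along with attached ones at 24 h to include them.

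Could the inhibitors instead protect our cell by stalling its cycle? They would have to move a large share of the population into a resistant phase. Yet they get no head start, act for only a small fraction of a cycle, and meet cells already deprived of serum. Any such effect should be small beside the loss of the main death signal. The inhibitor-only cultures will also show whether they are toxic themselves.

We therefore expect low counts with vehicle and with either inhibitor alone, perhaps with some background from starvation. Cisplatin alone should give much the highest count, with strong phospho-ERK in lysates taken during or at the end of exposure. Adding either U0126 or PD98059 should suppress that band and markedly lower the count, though probably not quite to baseline, because some death is ERK-independent and inhibition may be incomplete.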